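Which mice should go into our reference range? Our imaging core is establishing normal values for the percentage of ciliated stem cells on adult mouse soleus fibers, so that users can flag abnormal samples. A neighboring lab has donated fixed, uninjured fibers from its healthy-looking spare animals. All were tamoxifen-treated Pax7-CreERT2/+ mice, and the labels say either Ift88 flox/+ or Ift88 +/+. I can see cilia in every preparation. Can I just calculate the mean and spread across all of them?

Build the range from the +/+ animals only. With Cre and tamoxifen, the flox/+ mice have lost one Ift88 allele in their muscle stem cells, and that can be enough to lower ciliation and impair regeneration. Including them could lower and widen your normal range, so a knockout would look less abnormal and a milder defect might pass unnoticed.

Seeing cilia in every preparation cannot exclude partial loss. You need to count them. Stain for PAX7, FOP and detyrosinated tubulin, and call a PAX7-positive cell ciliated only if it has a tubulin-positive shaft, since the FOP-positive base persists without one. Score about 20 fibers per animal and calculate one percentage per mouse. Tell users that the reference animals carried Cre and received tamoxifen.

Evidence for the one-copy effect is sparse, and its extension to soleus is plausible but unproven. You can examine it by plotting your two genotypes separately, with at least four mice each, although a dependable range will need many more. Keep them apart even if that small comparison is nonsignificant.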